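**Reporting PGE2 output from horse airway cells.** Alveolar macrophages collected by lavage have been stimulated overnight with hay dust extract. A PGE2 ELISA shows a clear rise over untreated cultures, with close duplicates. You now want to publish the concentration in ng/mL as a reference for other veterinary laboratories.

**Risk:** The kit may overstate PGE2, probably by also detecting related cyclooxygenase products. Treat it as a relative prostaglandin readout.

**Action:** Obtain absolute values by liquid chromatography with tandem mass spectrometry. Add 2–3 ng of PGE2-d4 per mL before extraction, and verify chromatographic separation from PGD2. Convert the PGE2/PGE2-d4 area ratio to nanograms with a standard curve, then divide by sample volume.

**Check:** Evidence for the bias is mixed, so measure paired aliquots both ways. Ratios near one support your kit. Until then, label its values "immunoreactive prostaglandins."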